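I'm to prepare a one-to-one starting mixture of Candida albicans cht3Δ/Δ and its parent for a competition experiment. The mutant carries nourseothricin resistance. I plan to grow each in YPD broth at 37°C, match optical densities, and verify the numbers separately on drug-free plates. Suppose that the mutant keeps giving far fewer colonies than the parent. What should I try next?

The obvious worry is that selection suppresses colonies, but these plates contain no drug.

What I haven't justified is reading each colony as a single founder. If several units travel together and produce one signal, the tally falls short though nothing is missing. At hyperexcitable fly synapses, spontaneous signals taken for one vesicle probably contain several, so vesicle release is underestimated. Physiologists get around this by finding conditions in which vesicles mostly come singly.

My equivalent of that oversized signal is a chain of yeast. Without Cht3 chitinase, daughters remain joined in YPD, and four joined cells make one colony. I could wrongly infer poor viability, then compensate by adding far too much mutant. Cooling the broth to 30°C or waiting for stationary phase won't help, and sonication may not either.

I need different growth conditions. On nutrient-poor Winge agar at 30°C the defect hasn't been evident, though the evidence is qualitative and the reason unsettled. I'll streak both strains on 0.3% yeast extract, 0.2% glucose and 2% agar, grow for 24 hours, restreak for 14 hours, and harvest directly into PBS. Since chains would return during a broth competition, this fixes only the starting mixture. I'll confirm that cells per particle match under the microscope, then count and mix.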